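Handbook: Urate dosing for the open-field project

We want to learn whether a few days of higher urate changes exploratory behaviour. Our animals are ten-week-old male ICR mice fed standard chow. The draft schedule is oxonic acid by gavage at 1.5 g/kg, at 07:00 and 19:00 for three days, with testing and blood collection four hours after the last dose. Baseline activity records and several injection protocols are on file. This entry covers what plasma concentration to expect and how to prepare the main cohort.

1. Assume that the draft schedule leaves four-hour urate close to the saline value. Extrapolating from injections suggests a doubling or tripling, but enough uricase appears to stay active to prevent a clear rise. Accept a published effect size only when species, strain, route, dose, duration, dietary purine and sampling time match ours.

2. Select a way to obtain an increase. Supplementing each gavage with 1.5 g/kg inosine feeds urate production, though only to around 120 µM, the lower edge of human normal. Inosine is not always required, since 250 mg/kg potassium oxonate by mouth daily for a week can raise urate in Kunming mice. If you try that, look for kidney injury and treat the magnitude and timing as unknown.

3. Complete a time course before committing the cohort. These expectations rest on little evidence, and outcomes vary between laboratories. Bleed saline and inhibitor groups at approximately one, two, four and eight hours, so that an early peak is not overlooked. When using inosine, add precursor-only and combination groups.

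4. Use inhibitor alone as the background control for the combination, because both groups share any effects of oxonic acid. Consult the precursor-only group, because inosine might alter behaviour itself.

5. Set the calibration range low enough to quantify saline and inhibitor-only plasma. Begin with an upper standard around 300 µM (1 µg/mL equals 5.95 µM) to cover the combination, and revise both limits from the time course.

6. Protect samples by diluting plasma at once in ice-cold 5% perchloric acid and measuring within a day. Prepare urate stock fresh at roughly 0.5 mg/mL, because crystals can form in alkaline 5 mg/mL stock left refrigerated.

7. Verify brain urate before attributing behaviour to it, because tissue need not follow plasma. Keep testing close to dosing, as plasma levels subside over the following one to three days.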